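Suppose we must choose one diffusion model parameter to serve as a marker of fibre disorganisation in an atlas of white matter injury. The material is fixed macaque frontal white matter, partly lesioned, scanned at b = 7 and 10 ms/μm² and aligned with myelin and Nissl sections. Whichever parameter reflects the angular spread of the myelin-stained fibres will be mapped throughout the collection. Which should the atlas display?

The choice depends on how the slopes are estimated. Regressing signal on myelin dispersion alone confidently selects replacement of intra-axonal by extra-axonal signal, because its slopes absorb correlated tissue features. The atlas would display the wrong parameter.

Instead, regress each shell's spherical mean (direction-averaged signal) and anisotropy on myelin density, myelin dispersion, Nissl density and Nissl dispersion together. Matched against model predictions, the myelin dispersion slopes now select fibre orientation dispersion. Plot them against that prediction, since even a poor candidate can win. If they match, map orientation dispersion. Otherwise, report the pattern as unexplained.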